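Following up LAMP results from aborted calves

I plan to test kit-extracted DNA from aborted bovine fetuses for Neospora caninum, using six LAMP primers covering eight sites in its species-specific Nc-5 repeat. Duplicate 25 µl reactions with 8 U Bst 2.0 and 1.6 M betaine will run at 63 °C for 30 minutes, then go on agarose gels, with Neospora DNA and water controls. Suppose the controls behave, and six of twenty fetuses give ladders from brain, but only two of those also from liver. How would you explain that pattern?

Both liver positives come from fetuses whose brains were also positive, which fits the way Neospora is distributed. Brain is the tissue where it is most consistently detected in aborted fetuses, whereas liver usually carries fewer, patchier parasites and autolyses quickly. LAMP can give ladders through carryover or primer artefacts, but these have no reason to favour brain, and your water controls are clean. The likeliest explanation is six infected fetuses, four of which had too little parasite DNA in the liver sample to detect. The two positive in both organs may have had heavier or more acute, disseminated infections. Brain is therefore the better tissue for your screening.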